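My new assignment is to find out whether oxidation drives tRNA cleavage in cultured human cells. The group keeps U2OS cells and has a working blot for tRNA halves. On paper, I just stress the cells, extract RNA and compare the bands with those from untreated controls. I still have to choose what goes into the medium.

I should use 100 µM menadione for 2 hours, with and without 5 mM N-acetylcysteine, beside vehicle and antioxidant-only controls. This antioxidant eliminates menadione-induced halves but leaves arsenite-induced cleavage intact, so the customary arsenite treatment cannot establish oxidation as the cause.

A strong yield takes both RNase release from the inhibitor RNH1 and oxidative inhibition of the RTCB ligase. Arsenite supplies the release, hydrogen peroxide supplies the inhibition, and menadione supplies both. Labs do not all agree on this, so my first blot must confirm induction and rescue here.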